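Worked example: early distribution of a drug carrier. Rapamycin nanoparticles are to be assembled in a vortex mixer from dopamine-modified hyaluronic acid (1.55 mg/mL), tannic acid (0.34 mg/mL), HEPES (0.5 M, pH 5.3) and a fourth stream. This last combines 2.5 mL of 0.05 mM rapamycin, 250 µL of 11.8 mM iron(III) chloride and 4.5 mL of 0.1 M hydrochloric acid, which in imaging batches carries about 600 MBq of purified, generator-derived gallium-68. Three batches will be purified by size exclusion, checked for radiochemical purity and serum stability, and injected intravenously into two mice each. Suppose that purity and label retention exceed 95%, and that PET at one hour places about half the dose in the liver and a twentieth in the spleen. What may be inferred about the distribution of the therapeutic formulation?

The first question is whether labelling changes the particle. The acid matters to iron–phenolic assembly, but as you describe it, both formulations receive the same acid and buffer. The gallium itself is negligible: 600 MBq is roughly 6 pmol, against about 3 µmol of iron. Even a thousandfold excess of stable metal in the purified eluate would be only about 0.2% of the iron, so the imaging batches should be representative.

Next, gallium could travel separately, either on transferrin or as a hydroxide colloid that also lodges in liver. It would take a large fraction of the label to explain half the dose. Abundant catechol and galloyl groups bind gallium strongly and disfavour colloid formation, while your purity and serum results argue against appreciable release. Transferrin-bound gallium would also remain largely in blood at one hour.

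Finally, the label marks the metal–phenolic network, whereas rapamycin is held noncovalently. The drug could partition into blood cells and lipoproteins within that hour without any gallium being lost, and your stability test does not measure this.

You can reasonably infer that the therapeutic carrier, purified and dosed in the same way, is rapidly taken up by the liver, with about 50% there and 5% in the spleen at one hour. That is consistent with mononuclear phagocyte clearance, and because a mouse spleen is roughly a tenth of the liver's mass or less, uptake per gram may be similar. Locating rapamycin itself would require a tissue drug assay.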